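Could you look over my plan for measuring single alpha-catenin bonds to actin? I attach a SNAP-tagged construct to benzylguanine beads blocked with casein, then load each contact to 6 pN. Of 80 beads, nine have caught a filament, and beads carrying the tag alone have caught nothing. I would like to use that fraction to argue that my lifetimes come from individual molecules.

First find out how many of those nine bound at least twice under load. Only those count as active and may supply lifetimes. List the others separately, leaving 80 as your denominator. A lone event may come from catenin that adsorbed to the casein and was then torn away, which your tag control cannot detect. Next, make beads without benzylguanine, add the complete construct, and block, wash and assay as usual. The evidence for this rule is only qualitative, so confirm that these beads almost never bind twice. Otherwise, wash harder or demand more events.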